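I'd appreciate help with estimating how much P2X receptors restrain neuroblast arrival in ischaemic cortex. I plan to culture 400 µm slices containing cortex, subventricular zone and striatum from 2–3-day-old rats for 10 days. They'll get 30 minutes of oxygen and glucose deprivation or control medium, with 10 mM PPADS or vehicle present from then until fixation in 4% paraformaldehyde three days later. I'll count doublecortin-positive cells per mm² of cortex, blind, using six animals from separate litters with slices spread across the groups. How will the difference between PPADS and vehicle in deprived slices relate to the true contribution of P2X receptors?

The comparison measures the P2X contribution only if PPADS blocks those receptors while leaving the slice otherwise unchanged. The concentration is therefore the first thing to examine. PPADS is normally used at roughly 10–100 µM, so 10 mM is a hundred to a thousand times higher.

At that level, it becomes a substantial component of the medium. The usual tetrasodium salt adds about 40 mM sodium and up to roughly 50 mOsm, which a plain vehicle does not match. Its phosphate and sulfonate groups can bind divalent cations and proteins, while its aldehyde forms Schiff bases with lysines on cells and in the medium. Three days of exposure is likely to disturb survival, proliferation and adhesion, all of which affect doublecortin counts. Uninjured slices cannot reliably correct for this, because deprived tissue is more vulnerable.

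Selectivity is the other concern. An obscure action unique to PPADS would be a weak objection at an ordinary dose, but its inhibition of P2Y receptors, notably P2Y1, and of ectonucleotidases is well established. At 10 mM, both should be extensive. Since P2Y1 signalling supports progenitor proliferation and migration, blocking it could offset or outweigh any release from P2X restraint.

As written, the difference will not estimate the P2X contribution, or even provide a dependable bound. The likeliest result is that toxicity and broad purinergic blockade depress counts, masking the expected increase or reversing it. Check whether 10 mM is a stock concentration or a unit error, then titrate over about 10–100 µM with pH and osmolality matched and cell death measured. Because P2Y1 can still be affected in that range, include a P2Y1 antagonist such as MRS2179 as a comparator, and confirm any increase with a subtype-selective P2X antagonist or knockdown.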